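Why might a more thorough treatment leave less to work with?

Consider miniature lung tissues grown in culture. A drug steers their cells toward a gas-exchanging type, and also removing growth signals makes the markers of that type very strong. However, the tissues can then become compact, sickly and hard to separate into living cells. The reason is unknown.

Consider also implants coated with water-loving polymer to discourage scarring. A thick coat wets beautifully but can attract more scar than a bare implant, probably because of its roughness. A very short coat can prevent scarring altogether.

The mechanisms need not be related. In each case, an intermediate sign of success looks excellent while the outcome that matters gets worse.

**Worked case**

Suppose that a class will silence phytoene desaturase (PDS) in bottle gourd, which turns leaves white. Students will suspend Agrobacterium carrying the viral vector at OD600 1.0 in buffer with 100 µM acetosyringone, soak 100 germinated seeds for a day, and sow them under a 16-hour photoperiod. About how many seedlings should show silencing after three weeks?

It is tempting to answer nearly all, since every seed meets abundant bacteria. But exposure, like marker strength or wetting, is only an intermediate, and the outcome is a growing, silenced plant. The parallels warn that the forecast may be too high. The size of the shortfall has to be known for the species: expect roughly 25. Stress or induced defences may be responsible, and the class could wrongly blame its construct.

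When seeds are immersed for many hours, silencing often peaks well below the density used on leaves. For bottle gourd, dilute to OD600 0.4, here by mixing two volumes of the planned suspension with three of buffer. Keep the one-day soak, and add no vacuum or wetting agent. Expect about 90 silenced seedlings, treating that as a guide because the supporting evidence is narrow.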